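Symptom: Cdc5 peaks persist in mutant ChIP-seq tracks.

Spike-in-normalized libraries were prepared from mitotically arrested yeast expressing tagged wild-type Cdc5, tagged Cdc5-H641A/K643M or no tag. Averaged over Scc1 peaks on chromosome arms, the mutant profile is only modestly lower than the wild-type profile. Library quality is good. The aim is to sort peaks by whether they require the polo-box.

Likely cause: This allele changes only the phosphate pincer and is a partial loss of function in cells. It typically removes just a third to a half of cohesin-associated signal, so docking-dependent peaks get classified as independent.

Remedy: Repeat with W517F/V518A/L530A, which disrupts the peptide-binding cleft. It cannot sustain growth, so supply wild-type Cdc5 conditionally and repress it from G1 onward. Confirm equal abundance of the tagged proteins, then reclassify each peak using (mutant − untagged)/(wild type − untagged). Cohesin peaks should nearly vanish, whereas subtelomeric signal may stay.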